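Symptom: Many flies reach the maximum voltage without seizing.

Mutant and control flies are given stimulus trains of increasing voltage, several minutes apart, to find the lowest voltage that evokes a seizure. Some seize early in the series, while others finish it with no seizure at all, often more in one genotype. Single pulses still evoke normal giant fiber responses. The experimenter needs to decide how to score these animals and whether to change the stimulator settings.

Possible cause: The early, ineffective trains may be suppressing seizures. This can apparently outlast a five-minute rest and differ between genotypes. Scoring non-responders as "threshold above maximum" can then make a susceptible line look resistant.

Remedy: Before lengthening the pulses, try a higher starting voltage in fresh flies.

1. Pick a start well above the usual seizure voltage of responders.
2. Assign flies of every genotype at random to the full series or the shortened one, such as 5–30 V and 20–30 V in 5 V steps. Keep trains and rests identical, and stop at the first seizure.
3. Count the fraction seizing, and compare genotypes within each series with Fisher's exact test.

Interpretation: With fixed thresholds, a genotype should seize equally often on both series. Confirm this before using a censored model. Resistance on both supports reduced baseline susceptibility, whereas resistance only on the full series points to stimulation history. To exclude time spent mounted, add a shortened-series group that first waits 15 minutes.

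Caution: Support for this effect is limited, and some strains show little or none. Return to one series where the two demonstrably agree.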